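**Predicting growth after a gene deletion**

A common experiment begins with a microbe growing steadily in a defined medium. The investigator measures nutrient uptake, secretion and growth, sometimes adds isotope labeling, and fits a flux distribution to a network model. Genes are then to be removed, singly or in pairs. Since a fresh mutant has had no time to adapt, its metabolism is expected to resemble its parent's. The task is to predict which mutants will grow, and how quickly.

Measure resemblance to the parent by how fast each metabolite is produced. This choice is the heart of Minimization of Metabolites Balance (MiMBl).

The familiar alternative, minimization of metabolic adjustment (MOMA), sums absolute or squared flux differences. Yet A → B and 10 A → 10 B describe the same chemistry, while the second needs only a tenth of the flux. The solver finds it cheaper to alter and reroutes accordingly. Equivalent models can thus disagree even about lethality, and discrepancies build up with multiple deletions. Minimizing total flux has the same flaw. A production rate multiplies coefficient by flux, which removes the arbitrary factor.

1. Separate each reversible reaction into two nonnegative fluxes, both in the stoichiometric matrix S and in the parental distribution w.
2. Define the turnover of each intracellular metabolite as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Retain cofactors such as ATP, because they help constrain the answer.
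3. Minimize Σₘ(pₘ + nₘ), where pₘ and nₘ are nonnegative and tₘ(v) − pₘ + nₘ = tₘ(w). Require Sv = 0, the usual bounds, and no flux through disabled reactions.
4. Fix that minimum, then minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions active in the parent. This serves only to settle ties, since it overlooks newly used routes.
5. Take the biomass flux as the predicted growth.

To test the implementation, multiply a few reactions by ten and divide their bounds and reference fluxes by ten. Neither growth nor distance should move. Look for reactions running both ways at once, which fakes turnover, and block this with binary direction variables if necessary. Find the lowest and highest growth at the optimal distance. Also try other references that fit equally well, since a sizable minority of predictions may change. Carbon-13 data narrow the choice.

Independence from scaling is proven, but evidence of biological accuracy is narrow, so check mutants whose phenotypes you know. For genetic interactions, run growth-maximizing flux balance analysis too. MiMBl may find more, with more false alarms, and both will miss most.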